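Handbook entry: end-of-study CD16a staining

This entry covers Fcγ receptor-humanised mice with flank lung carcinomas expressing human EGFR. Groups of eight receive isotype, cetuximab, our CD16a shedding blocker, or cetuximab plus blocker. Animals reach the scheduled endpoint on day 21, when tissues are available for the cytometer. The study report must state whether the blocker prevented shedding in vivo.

1. Collect blood as the primary sample, because circulating NK cells reveal both loss and rescue.
2. Gate NK cells without CD16, so that negative cells count, and record the percentage positive for CD16a.
3. Verify that cetuximab lowers this against isotype, because otherwise there is nothing to rescue.
4. Report blockade if the combination significantly exceeds cetuximab alone, since this shows protection.
5. Never fail the blocker on tumour staining. Infiltrating NK cells and macrophages can have lower CD16a under effective treatment, probably because processes besides shedding control it there.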